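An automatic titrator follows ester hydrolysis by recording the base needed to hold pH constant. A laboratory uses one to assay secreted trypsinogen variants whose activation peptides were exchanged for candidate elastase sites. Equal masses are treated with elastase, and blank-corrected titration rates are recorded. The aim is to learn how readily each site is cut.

Base consumption arises only from working enzyme, so rate equals k × m × f × c. Here k is active trypsin's specific activity, m is protein mass, f is the activatable fraction, and c is the share of that fraction correctly cleaved. Dividing by mass leaves f and c entangled. Deleting the acidic propeptide may lower either, making good sites look poor. Therefore, retain it upstream of each site, with cleavage exposing the mature N-terminus, and exclude enterokinase. Because this is unverified for elastase, compare yield and rate per milligram in both scaffolds.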